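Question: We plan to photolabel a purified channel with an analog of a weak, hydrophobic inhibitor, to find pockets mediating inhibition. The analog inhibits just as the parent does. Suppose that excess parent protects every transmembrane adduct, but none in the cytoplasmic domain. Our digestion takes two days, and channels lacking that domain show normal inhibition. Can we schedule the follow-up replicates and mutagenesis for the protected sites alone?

Best answer: Most people would ask whether the probe is a fair stand-in, but its matching activity gives you reasonable assurance.

Your plan does resemble a risky one, because it drops candidates on a single requirement. That misleads when the rejects include something you are looking for. In photolabeling, a real site can resist even a hundredfold excess of parent, so lack of protection leaves binding unresolved, and ordinarily calls for probe titration and independent evidence.

Some of your cytoplasmic adducts may indeed mark real binding sites. However, inhibition is normal without that whole domain, so they cannot be required for it. You would demote them even if they were protected.

Go ahead and book replicates for the protected transmembrane sites only. Define each pocket by docking, allowing one or two helical turns from the label, then mutate its lining and measure baseline function and inhibition.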